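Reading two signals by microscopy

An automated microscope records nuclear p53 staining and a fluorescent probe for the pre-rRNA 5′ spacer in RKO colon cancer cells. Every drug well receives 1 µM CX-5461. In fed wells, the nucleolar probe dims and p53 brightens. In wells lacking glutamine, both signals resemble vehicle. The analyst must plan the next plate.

The next plate should vary the dose. Undimmed nucleoli suggest that 1 µM never depleted pre-rRNA, so flat p53 cannot establish a downstream block. Glutamine-deprived cells still synthesise uL5 and uL18.

Deprive cells for 16 hours, then apply vehicle, 1, 3 and 10 µM for 8 hours beside fed controls. Scale intensities to each medium's vehicle and select the lowest dose that shifts both signals. Around 10 µM can restore both, although evidence is limited and topoisomerase II effects may contribute. Look downstream only if nucleoli dim while p53 stays low.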